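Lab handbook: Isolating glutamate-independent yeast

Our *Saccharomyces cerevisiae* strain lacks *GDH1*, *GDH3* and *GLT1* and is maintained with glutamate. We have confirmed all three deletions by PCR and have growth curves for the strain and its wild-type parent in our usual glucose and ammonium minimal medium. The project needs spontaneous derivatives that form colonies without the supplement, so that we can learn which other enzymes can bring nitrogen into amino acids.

Pour the very first selection at several ammonium concentrations, reaching far above our usual recipe. That recipe suits the native enzymes. A degradative enzyme working in reverse may need several times more, so merely omitting glutamate can hide attainable mutants.

1. Find the most ammonium the wild type tolerates, and prepare twofold steps from standard to that limit. The precedent is bacterial, so the useful range for yeast needs testing.
2. Spread about 10⁷ washed cells per plate. Washing removes leftover glutamate.
3. Keep plates at 30°C for at least eight days, picking early and late colonies, which may differ genetically. Check sequencing depth for amplifications.
4. If nothing grows, use any remaining room to raise ammonium before plating more cells, because additional mutants would starve too. Record the levels tested.
5. Rebuild mutations singly and together, and measure growth rate against ammonium beside the wild type, to see what each contributes. Include an osmotically matched control to detect salt effects.
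6. Delete the suspected route and select again. If colonies vanish, they needed it under those conditions.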